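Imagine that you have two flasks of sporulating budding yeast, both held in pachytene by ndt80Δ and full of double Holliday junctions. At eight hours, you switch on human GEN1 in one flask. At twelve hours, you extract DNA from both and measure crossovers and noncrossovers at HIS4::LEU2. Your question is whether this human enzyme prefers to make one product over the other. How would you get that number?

Arrested cells never stop making breaks, so your control keeps gaining noncrossovers. GEN1 probably cuts their precursors in the other flask. Subtract the control, and you remove too many noncrossovers, making even an impartial enzyme look crossover-specific.

So repeat the experiment with Rec104 anchor-away, which lets rapamycin halt breakage. Give junctions about seven hours to form, add rapamycin, and wait roughly another hour. Induce only when products have plateaued, as a rapamycin-only flask should confirm. Now divide crossovers gained after induction by noncrossovers gained in the same flask. About one means no strong preference.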